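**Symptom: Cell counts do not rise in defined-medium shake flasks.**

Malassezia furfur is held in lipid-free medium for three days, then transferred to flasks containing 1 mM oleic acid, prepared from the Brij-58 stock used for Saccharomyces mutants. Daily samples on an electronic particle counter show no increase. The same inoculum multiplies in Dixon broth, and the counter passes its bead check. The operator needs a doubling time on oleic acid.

**Remedy:** Replace the detergent. Although Brij-58 suits Saccharomyces synthase mutants, starved M. furfur will not multiply in it on oleic or palmitic acid, even at reduced detergent levels. Warm 10 mM oleic acid in 10% Tergitol NP-40 (not Nonidet P-40), filter, and add one volume to nine of culture. Counts should now climb, while a flask given Tergitol alone stays level. Keep the starvation step, since slight growth without it may come from leftover lipid. Strain coverage is thin, so verify yours in each detergent with and without palmitic acid.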